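How can extra signal make a result too small? Fluorescent DNase I stains unpolymerized actin in a neuron's growing tip, but also binds mitochondria crowded in the centre. The edge-to-centre ratio therefore probably comes out low. Unwanted contributions to a denominator shrink the answer.

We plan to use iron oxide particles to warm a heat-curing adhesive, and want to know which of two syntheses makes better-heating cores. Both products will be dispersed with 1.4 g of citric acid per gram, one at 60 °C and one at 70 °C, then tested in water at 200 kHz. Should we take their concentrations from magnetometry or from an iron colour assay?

The colour assay also supplies a denominator that responds to more than its target.

| Neuron | Ferrofluid |
|---|---|
| Central staining | Total iron |
| Actin monomers | Magnetic cores |
| Mitochondria | Etched complexes and fragments |
| Enrichment probably understated | Heating per gram understated |

Warm citric acid often leaves about half the iron nearly useless for heating. The share varies between preparations, so the better synthesis could lose.

Choose magnetometry. Measure each final fluid frozen, up to 5 T, and remove the diamagnetic background. Extend the high-field line to zero field, since the top reading includes paramagnetic iron. Divide this intercept by aliquot volume and by the bare cores' specific magnetization, about 50 A·m²/kg at 7–8 nm. Normalize heating with that concentration, and use the colour assay only to check each fluid's magnetic fraction.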